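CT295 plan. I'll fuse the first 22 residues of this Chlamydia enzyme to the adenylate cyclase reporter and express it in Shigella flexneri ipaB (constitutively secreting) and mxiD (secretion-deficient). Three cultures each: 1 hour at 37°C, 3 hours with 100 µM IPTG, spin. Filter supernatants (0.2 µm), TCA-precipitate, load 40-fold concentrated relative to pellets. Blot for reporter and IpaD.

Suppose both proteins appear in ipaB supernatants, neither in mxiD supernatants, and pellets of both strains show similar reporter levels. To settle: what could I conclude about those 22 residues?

Let's ask how the reporter could reach the medium without being secreted. Filtration removes whole bacteria but lets through protein from lysed ones, and with 40-fold loading, about 2.5% lysis would give a supernatant band as strong as the pellet band.

Now we look at mxiD. It makes similar amounts of the same fusion and goes through the same induction, spin and precipitation, yet releases no detectable reporter. Lysis from handling or fusion toxicity should show up there too. We would need lysis specific to ipaB, which is possible, but we have little reason to expect it in a short culture of closely related strains. Probing for a cytoplasmic protein such as CRP would check that directly. Meanwhile, IpaD behaves as expected for an apparatus that is active in ipaB and inactive in mxiD.

We can therefore conclude that the first 22 residues of CT295 act as a type III secretion signal in Shigella, sufficient to export a cyclase reporter that has no such signal of its own. That makes CT295 a good candidate substrate in Chlamydia, although it does not yet show that the full-length enzyme is secreted during infection or where it goes.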